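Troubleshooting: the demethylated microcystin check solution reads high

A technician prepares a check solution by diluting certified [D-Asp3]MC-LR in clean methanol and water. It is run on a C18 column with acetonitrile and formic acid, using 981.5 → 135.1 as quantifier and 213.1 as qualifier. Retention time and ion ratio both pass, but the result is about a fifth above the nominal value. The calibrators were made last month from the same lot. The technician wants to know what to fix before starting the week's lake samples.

Check the dilution, solvent evaporation and calibration as usual. High readings with passing identity checks can arise in extracts dominated by MC-LR, where isomers lacking an Adda backbone methyl coelute with [D-Asp3]MC-LR and share both fragments. Such extracts need quantitation on 539.3 and qualification on 375.2. This vial, however, holds only the same certified material as the calibrators, so it has no source of extra isomers. Keep the existing transitions for this check, prepare fresh calibrators and a fresh check solution, and reinject. If the discrepancy persists, examine carryover and instrument drift.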